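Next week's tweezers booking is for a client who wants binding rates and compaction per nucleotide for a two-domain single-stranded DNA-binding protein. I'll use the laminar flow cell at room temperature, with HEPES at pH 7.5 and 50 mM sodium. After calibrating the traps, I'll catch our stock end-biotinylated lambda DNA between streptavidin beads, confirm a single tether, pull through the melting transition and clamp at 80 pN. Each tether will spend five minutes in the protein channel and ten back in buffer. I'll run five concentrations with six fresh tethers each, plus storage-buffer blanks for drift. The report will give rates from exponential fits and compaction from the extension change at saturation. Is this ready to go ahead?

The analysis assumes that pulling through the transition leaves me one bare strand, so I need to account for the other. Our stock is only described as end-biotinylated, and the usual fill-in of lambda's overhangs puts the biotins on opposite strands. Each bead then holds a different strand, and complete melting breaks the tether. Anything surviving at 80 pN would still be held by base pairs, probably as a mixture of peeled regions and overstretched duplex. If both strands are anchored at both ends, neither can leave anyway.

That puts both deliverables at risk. Beyond the uncertain amount of substrate, I should ask whether a peeled strand stays slack once protein arrives. Two binding domains could fasten it to its taut neighbour, dividing the 80 pN between them. On a standard extensible freely jointed chain model, halving that tension takes a strand from roughly 0.60 to 0.55 nm per nucleotide. That shortening could saturate, reverse on washout and repeat in every tether, just as compaction would. Bridging is only a possibility for this protein, but it could greatly inflate the client's number, particularly at a force that opposes wrapping.

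Removing the second strand settles this along with the doubts about remaining duplex, so I won't use the stock as planned. I'll attach both beads to the same strand, strip away its complement, and verify single-stranded elasticity before adding protein. The concentration series will supply rates on that substrate, and compaction will come from saturated tethers at several stated forces between about 10 and 80 pN.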